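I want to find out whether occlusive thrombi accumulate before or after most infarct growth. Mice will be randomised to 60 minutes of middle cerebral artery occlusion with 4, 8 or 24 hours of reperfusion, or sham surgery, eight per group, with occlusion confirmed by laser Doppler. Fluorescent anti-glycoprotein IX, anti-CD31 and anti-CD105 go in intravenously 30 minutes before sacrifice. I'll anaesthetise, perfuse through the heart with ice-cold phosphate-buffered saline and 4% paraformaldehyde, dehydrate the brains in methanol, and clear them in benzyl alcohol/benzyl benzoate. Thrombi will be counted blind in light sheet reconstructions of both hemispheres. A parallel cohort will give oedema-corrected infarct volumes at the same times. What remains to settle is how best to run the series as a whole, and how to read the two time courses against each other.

Let's start with what perfusion assumes: whatever we want to see stays put while loose blood leaves. Occlusive thrombi suit that well, because they are wedged or adherent, and fluid takes the open routes around them. Washout would have to remove most early occlusions to reverse our ordering. At physiological pressure, we should mainly lose free platelets and loose aggregates, which we don't want to count.

Intravenous labelling was designed for vessels with flow, which blocked vessels lack. However, antibody can diffuse roughly a hundred micrometres in 30 minutes, and we only need to label a small plug's exposed end to count it. We may undercount deep in unperfused tissue, so we should stain a few spare brain sections for platelets at early and late times.

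We can therefore run the series essentially as planned, interleaving groups and both cohorts across surgery days and clearing batches. We keep perfusion pressure, time in clearing solution and imaging thresholds constant, use solvent-stable dyes, and record deaths by group. An extra group at reperfusion onset would anchor growth before four hours. We count lumen-filling thrombi per hemisphere against the opposite side and shams, then plot group means beside corrected infarct volumes, each as a fraction of its 24-hour value. If infarcts are nearly complete while thrombi remain scarce, most thrombi come too late to drive that growth. If thrombi rise first, they could contribute, although timing alone won't prove it. If both rise within one interval, their order remains unresolved.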